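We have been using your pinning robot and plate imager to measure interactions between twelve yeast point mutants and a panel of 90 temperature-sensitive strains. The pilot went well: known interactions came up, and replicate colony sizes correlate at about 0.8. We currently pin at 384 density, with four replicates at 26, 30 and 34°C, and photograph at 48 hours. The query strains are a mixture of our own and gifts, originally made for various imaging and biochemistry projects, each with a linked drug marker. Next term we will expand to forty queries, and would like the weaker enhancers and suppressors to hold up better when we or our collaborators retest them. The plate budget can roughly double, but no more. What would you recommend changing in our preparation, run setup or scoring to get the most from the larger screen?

Put your first effort into clean query alleles and matched controls. Strains built for different projects often differ in tags, markers and background, any of which can modify a temperature-sensitive allele. Those effects replicate well, so a correlation of 0.8 cannot exclude them.

- Check each query's full genotype and sequence the allele. Where practical, rebuild tagged queries untagged in one parent before crossing, keeping a linked marker for selection, so they can share controls. Pair the rest with a wild-type allele carrying the same tag and marker in the same background. Their hits remain provisional, because a tag may matter only on the mutant protein and can even make a suppressor score as an enhancer. How often this happens is unknown.
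- Use two independent isolates per genotype, crossed separately and each pinned twice. This tells you more than four pins of one isolate.
- Move to 1536 density after a trial with your pilot queries. Three genotypes fit per plate with a filler border, so forty queries and twenty controls at three temperatures need about 60 assay plates, against roughly 36 now. Budget for crossing and selection plates too.
- Keep mutants and their controls on the same plate where possible, randomize positions, and include common reference strains.
- Photograph at 24, 36 and 48 hours, since crowded colonies plateau sooner.
- Correct for plate and position, then score against the matched control at each temperature. Require both isolates to agree, and flag linked gene pairs.

Before sharing weak hits, confirm them with untagged alleles by tetrads and spot dilutions, then send collaborators the matched control with each mutant.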